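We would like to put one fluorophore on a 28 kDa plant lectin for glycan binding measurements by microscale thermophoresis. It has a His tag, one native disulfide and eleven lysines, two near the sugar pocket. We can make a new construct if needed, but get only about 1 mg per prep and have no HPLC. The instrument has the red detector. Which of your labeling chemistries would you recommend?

I'd use a red tris-NTA dye on your existing His tag. It takes only micrograms of protein, needs no purification, and leaves the pocket lysines and disulfide alone.

First check tag binding by titrating lectin against about 25 nM dye. If the Kd is around 10 nM or better, mix equal volumes of 200 nM lectin and 100 nM dye in PBS or HEPES saline with 0.05% Tween 20. Incubate for 30 minutes, spin for 10 minutes at 15,000 g, and mix 1:1 with your glycan dilutions. Avoid EDTA, imidazole and DTT. If the lectin needs calcium or manganese, use HEPES and check dye binding with those present. Include a known ligand and a nonbinding sugar, since concentrated sugars can shift the signal through viscosity.

If the tag binds poorly or you need nanomolar lectin or less for tight binders, use a red NHS ester. Label 100 µL of 10 µM lectin with threefold excess dye at pH 8.2 for 30 minutes, with a saturating simple sugar to protect the pocket. Desalt thoroughly to remove both, aiming for 0.5 to 1 dye per protein.

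For strictly one covalent dye at a defined site, make a sortase-tagged construct, which needs only nickel resin and desalting for cleanup. I'd choose that over an added cysteine, which could scramble your disulfide.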